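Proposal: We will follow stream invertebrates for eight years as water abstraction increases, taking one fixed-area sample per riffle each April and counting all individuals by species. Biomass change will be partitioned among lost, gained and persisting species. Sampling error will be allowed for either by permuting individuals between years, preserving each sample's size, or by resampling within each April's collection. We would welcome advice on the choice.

Review: The options differ in whether the error estimate reaches across the period of impact. One that does so can absorb the impact, which then disappears when the error is removed. Should lower flows thin all species alike, the permuted samples will shrink just as the real ones do and lose as much biomass on average. Any real replacement of species will contaminate the baseline as well. The project could end by clearing abstraction of a loss that had actually occurred.

Please take the second option, and specify it as a random split without replacement. Divide each collection into two non-empty halves, drawing the size of one from a Poisson distribution whose mean is half the count. Treat the partitions between them, in both directions, as comparisons zero years apart. Use those very halves for comparisons between years, keeping A with A and B with B, and test for departures from the zero-year values.

Support for halves as substitutes for field replicates is limited to small grassland plots sampled by suction. Stream animals are often strongly clumped, so I suspect that halves may understate your noise. Budget for true replicates in several riffles, and check whether, at equal sample sizes, they show greater apparent losses and gains than the halves do.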